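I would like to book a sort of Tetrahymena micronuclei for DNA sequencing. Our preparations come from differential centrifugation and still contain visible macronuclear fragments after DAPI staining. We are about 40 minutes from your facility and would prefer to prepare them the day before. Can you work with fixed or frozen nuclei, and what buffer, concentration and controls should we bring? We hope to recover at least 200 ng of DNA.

Fixed or frozen nuclei can be sorted, but our first choice is unfixed nuclei prepared the day before and kept on wet ice. Freezing can create more macronuclear fragments, and formaldehyde compromises DNA recovery. For longer storage, test ethanol fixation on an aliquot.

Please bring the following:

1. Bring ideally 10 million micronuclei or more, at about 5 million per mL, filtered through 30 to 40 µm mesh.
2. Use a buffer such as 0.25 M sucrose, 10 mM Tris pH 7.5, 3 mM calcium chloride and 1 mM magnesium chloride, with 10 mL spare. Wash out any gum arabic and octanol.
3. For controls, include unstained nuclei and a macronuclear fraction, and save some unsorted material. Stain on arrival with DAPI at 1 µg/mL.

Each micronucleus holds roughly 0.3 to 0.6 pg of DNA, so aim to collect 1.5 to 2 million to allow for extraction losses. Bring low-binding tubes and lysis buffer so you can lyse them immediately.

We would gate on DAPI, scatter and pulse width, but some fragments may overlap the micronuclei. Before sequencing, check purity by microscopy and by qPCR comparing a germline-limited locus with a retained one.

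Book a one-hour pilot comparing fresh and overnight preparations, then a half-day sort. If overnight storage blurs the peak, prepare them that morning.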